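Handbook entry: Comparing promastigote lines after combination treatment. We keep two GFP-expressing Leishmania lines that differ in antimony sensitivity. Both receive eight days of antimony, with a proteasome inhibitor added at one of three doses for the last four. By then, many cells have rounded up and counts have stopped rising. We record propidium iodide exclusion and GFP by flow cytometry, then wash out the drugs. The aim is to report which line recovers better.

Score recovery as the fraction of cultures that regrow.

1. Treat independent cultures for every line, dose and schedule, including antimony-only controls. Similar staining can precede very different recovery.
2. Record absolute viable counts at washout, because ratios to each line's control hide baseline differences.
3. Do not rank lines by those counts. Arrested cells can keep intact membranes and GFP yet never divide, while a few barely detectable cells can refill a flask. The better-staining line may recover worse.
4. Inspect washed cultures weekly for motile, multiplying cells until a preset deadline, such as day 21, so that all get equal time.
5. Calculate p = cultures regrown / cultures followed for each condition. Give an exact binomial interval, because a few flasks provide only a rough estimate.
6. Check that controls regrow and positives survive passage, which confirms suitable conditions and lasting growth.
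7. Keep negatives for several more weeks, since recovery can be late. Report "no regrowth by day 21", because this does not establish sterility.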